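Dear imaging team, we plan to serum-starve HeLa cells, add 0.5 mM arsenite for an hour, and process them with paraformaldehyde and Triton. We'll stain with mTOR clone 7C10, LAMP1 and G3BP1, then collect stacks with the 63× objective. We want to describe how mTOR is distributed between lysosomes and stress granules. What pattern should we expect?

Dear colleagues, your description would rest on a single binder reporting equally from two populations. Binders recognise local features, so their signal can vanish where much of the target remains. People studying the cell-surface sugar heparan sulfate meet this with antithrombin, which binds only some of its 3-O-sulfated motifs. An enzyme knockout can abolish that binding while leaving most of the modification in place.

Your narrow reporter is 7C10. Expect it to show mTOR-positive lysosomes gathered beside the nucleus in most treated cells, with little or nothing in the G3BP1 foci. You would be tempted to write that mTOR stays out of granules. Yet a different antibody shows it there under these conditions. Unequal epitope exposure is a plausible reason, though untested.

To see both locations, keep Cell Signaling 7C10 with LAMP1 and add a parallel coverslip stained with Santa Cruz sc-1549-R and G3BP1. They need separate coverslips because both come from rabbit. The second should show mTOR in granules lying outside the lysosomal cluster. Prepare the same pair from untreated cells, check both signals by mTOR knockdown, and report each compartment's enrichment over neighbouring cytoplasm. Please don't convert the two intensities into shares of total mTOR.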